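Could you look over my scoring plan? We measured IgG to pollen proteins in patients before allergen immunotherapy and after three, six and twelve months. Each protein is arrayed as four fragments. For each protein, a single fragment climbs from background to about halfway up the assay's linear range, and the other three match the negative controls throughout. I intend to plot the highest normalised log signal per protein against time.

Go ahead with the highest signal. That score misleads when a dominant fragment is already high and stays flat, possibly through saturation, while weaker ones change beneath it. Your proteins each have just one responding fragment, which rises within the linear range, so the maximum follows the response you care about. Take it for each patient, protein and visit, subtract that patient's pretreatment score, and plot the differences over time. Averaging in the three silent fragments would only shrink the log change to about a quarter of its size.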